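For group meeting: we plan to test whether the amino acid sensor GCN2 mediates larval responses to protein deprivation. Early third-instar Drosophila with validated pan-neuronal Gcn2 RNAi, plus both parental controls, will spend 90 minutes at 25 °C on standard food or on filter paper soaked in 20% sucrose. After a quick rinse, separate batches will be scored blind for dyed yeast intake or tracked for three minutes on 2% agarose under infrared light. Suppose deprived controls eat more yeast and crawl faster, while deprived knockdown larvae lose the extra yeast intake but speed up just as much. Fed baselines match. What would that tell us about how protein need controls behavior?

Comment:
The tempting interpretation is that protein need splits into two routes, with neuronal GCN2 driving yeast appetite and another sensor driving faster crawling. That requires both behaviors to be responses to missing protein, so we need to consider what the larvae have become after 90 minutes in each condition.

Incomplete knockdown could leave enough GCN2 for one response, but the RNAi is validated and abolishes the feeding increase, so this is only the usual limit on claiming independence. General sickness or genetic background is also a poor explanation, given matching fed baselines, both parental controls and a preserved ability to speed up. Rinsing and transfer may arouse larvae for much of a three-minute recording, but every group gets that handling.

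The pretreatment is harder to dismiss. Fed larvae spend the interval burrowed in soft, moist food. The others spend it on paper in roughly 0.6 molar sucrose, which is hypertonic to their hemolymph and becomes more concentrated if it evaporates. As amino acid supply falls, they may also be losing water, clearing solids from the gut, taking in sugar and searching an unfamiliar surface. Any of these could carry over as faster crawling on agarose, equally in every genotype, with no protein sensing involved. Extra yeast intake is more plausibly tied to protein, particularly since it depends on an amino acid sensor. Speed has no comparable link.

We would conclude, with reasonable confidence, that neuronal GCN2 is needed for the extra yeast intake after this treatment, while leaving the cause of the faster crawling unassigned. There is a substantial risk that it reflects the sucrose and paper. Before proposing a second protein-sensing route, we will add one group on the same sucrose paper supplemented with amino acids, keeping total osmolarity comparable. If supplementation removes both responses in controls, the two-route idea gains real support. If appetite normalizes while speed stays high, the crawling probably tells us little about protein need.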